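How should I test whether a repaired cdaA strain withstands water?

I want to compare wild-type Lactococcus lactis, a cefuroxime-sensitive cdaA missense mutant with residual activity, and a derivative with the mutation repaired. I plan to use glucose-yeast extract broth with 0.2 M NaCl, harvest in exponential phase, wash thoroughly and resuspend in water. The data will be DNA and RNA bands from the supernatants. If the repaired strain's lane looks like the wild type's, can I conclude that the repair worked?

The 0.2 M NaCl in your broth is what matters most here. Mutants like yours lyse less in water when they have grown with salt, and they stay protected after washing. You could get three faint lanes, in which case the repaired strain would match the wild type whether or not the repair had done anything. You need the unrepaired mutant to show its defect, so grow all three strains without added salt.

1. Make unsalted glucose-yeast extract broth (GY). For each liter, use 13.3 g of yeast extract, 13.3 g of glucose and 10 mL of 0.1 M K2HPO4.
2. Grow the three strains in it at 30°C, unshaken, until the OD600 is approximately 0.5. Alongside them, grow the mutant in GY with 0.2 M NaCl, purely as a rescue control.
3. Spin down 1.5 mL from each culture.
4. Wash the pellets once with 0.1 M K2HPO4 at pH 6.5, supplemented with 10 mM MgSO4, and once with the same buffer diluted tenfold. Set both washes aside.
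5. Take up each pellet in 100 µL of pure water and start the centrifuge within 1 minute. Handle few enough tubes that you can keep the timing even.
6. Load 20 µL of each supernatant in neighboring lanes of an agarose gel.

The mutant from unsalted GY should give visibly more DNA and RNA than the wild type, while its salted counterpart should give less than the unsalted mutant. If every lane is blank, run the washes to see whether the cells broke before reaching the water, and load some deliberately lysed cells to confirm that you can detect their contents.

Then judge the repair from the three unsalted lanes. If the mutant is bright and the repaired strain is as faint as the wild type, conclude that the repair restored resistance to water.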